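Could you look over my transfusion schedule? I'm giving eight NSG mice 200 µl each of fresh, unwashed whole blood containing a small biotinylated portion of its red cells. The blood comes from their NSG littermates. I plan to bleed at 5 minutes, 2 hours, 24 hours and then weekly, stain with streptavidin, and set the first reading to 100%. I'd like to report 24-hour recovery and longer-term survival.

A survival curve like yours comes from dividing each labeled-cell frequency by an early one, so it works when that early sample represents the dose. That assumption fails for human cells in NSG mice, which are partly sequestered within minutes. With leukocyte-enriched human whole blood, the 5-minute value sits in a trough, and later readings tend to exceed 100%.

Your donors are littermates, however. Fresh mouse red cells face no species barrier in these recipients and should simply mix and circulate, so your schedule and normalization are appropriate.

Keep the dose and first bleed time consistent, and set the gate using blood from an untransfused mouse. For each animal, calculate survival as 100 × (labeled fraction at that time) / (labeled fraction at 5 minutes). Report the 24-hour value directly, then plot the weekly values and read off where they cross 50%.

Expect most cells to remain after a day, followed by a gradual decline over weeks. You can go ahead without extra early bleeds or a second labeled population.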